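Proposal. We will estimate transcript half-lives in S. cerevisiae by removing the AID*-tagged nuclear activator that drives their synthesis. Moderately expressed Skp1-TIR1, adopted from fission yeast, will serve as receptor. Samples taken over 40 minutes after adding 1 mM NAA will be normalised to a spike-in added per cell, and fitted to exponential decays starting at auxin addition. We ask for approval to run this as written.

Review. The usual objection, that falling RNA levels distort normalisation, is met by the spike-in.

The analysis, however, treats an imported switch as instantaneous. A refinement that succeeds in one organism may be a hindrance in another, and any unrecognised lag in a switch gets attributed to the process being timed.

In this case, lingering activator would keep making RNA throughout the sampling period. The half-lives would come out too long, and some transcripts might appear not to decay.

The applicants should know that joining Skp1 to rice TIR1 can weaken degradation in budding yeast, contrary to the assembly argument and for no known reason. Nuclear reporter persists for about two hours with the fusion, versus about 20 minutes with plain TIR1. I recommend plain TIR1 at moderate expression, with the activator measured every few minutes and the fits begun only after it is gone. Very short-lived transcripts will still need a faster method. Plain TIR1 also lowers reporter baselines by about 30%, which the fusion avoids, so check against a receptor-free tagged strain that enough starting RNA remains to follow.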